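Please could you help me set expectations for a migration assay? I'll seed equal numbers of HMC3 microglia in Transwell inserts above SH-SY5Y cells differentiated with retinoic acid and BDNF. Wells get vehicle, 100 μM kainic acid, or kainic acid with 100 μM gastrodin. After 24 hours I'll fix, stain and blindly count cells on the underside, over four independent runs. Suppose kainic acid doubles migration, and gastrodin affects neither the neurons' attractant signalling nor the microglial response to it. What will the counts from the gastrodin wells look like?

I start from what the count measures, which is the number of microglia that cross the membrane and are still attached at 24 hours. That depends on attraction, but also on how many cells are alive and able to move, so I need to ask whether gastrodin could change the count without touching the signalling.

My first thought is toxicity, since 100 μM sounds high and the compound will diffuse to both cell types. Killing microglia would lower the count and mimic inhibition, while injuring neurons could shift attractant release in either direction. To bring a doubling back to baseline through microglial loss, though, gastrodin would have to remove or disable about half the cells, and even a partial effect would need a loss of roughly 20% to stand out. Gastrodin is a small, polar, water-soluble glucoside that cultured cells generally tolerate well at this concentration. It needs no organic solvent and adds only about 0.1 mOsm per litre. I therefore think killing on that scale is unlikely.

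I also wonder about division or attachment, because HMC3 cells can proliferate during the assay. With equal seeding and only one day of exposure, gastrodin would need to change growth or adhesion substantially to move the count much, and I see no particular reason to expect that. Without such an effect, both kainic acid groups have the same attractant and the same number of responsive cells.

So I expect the gastrodin wells to look like the kainic acid wells, at about twice the vehicle count. If vehicle gave 50 cells per field, both would give around 100, with the gastrodin-to-kainic-acid ratio scattering around one over your four runs. A reproducible fall towards vehicle would be a departure from your supposition, and I would not expect this assay to produce one by itself.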